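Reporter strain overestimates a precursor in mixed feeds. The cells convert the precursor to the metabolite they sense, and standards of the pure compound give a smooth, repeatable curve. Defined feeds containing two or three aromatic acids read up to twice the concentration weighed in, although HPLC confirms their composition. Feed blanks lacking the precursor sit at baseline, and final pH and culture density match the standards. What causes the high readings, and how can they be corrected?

My best bet is that the other aromatic acids change how the cells process the precursor. A companion can amplify the response even if it gives nothing alone and cannot become the sensed metabolite. For example, the sensor reports the intracellular pool, so competition for its breakdown or export raises the signal. Your blanks exclude direct induction, but cannot reveal this kind of enhancement.

Two other causes are worth considering:

- The companions or their breakdown products may induce uptake or conversion enzymes, or supply energy, so the metabolite forms faster.
- They may enhance the regulator's response once the true ligand is present.

To separate these, hold the precursor at mid-range and add each companion, even minor ones, at its feed concentration. Include each compound alone and a no-addition control. Repeat with the sensed metabolite in place of the precursor, provided it enters the cells. Enhancement only with precursor points to uptake or conversion. Enhancement with both points to clearance, the regulator or general physiology, and more metabolite in cell extracts favours clearance.

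For all of these, the practical correction is to prepare standards in the matching precursor-free feed. If backgrounds vary, use standard addition with three or four spikes, staying within the linear range and subtracting the blank. Check that your defined feeds then recover at about 80 to 120%.

Dilution may also work, but enhancement can persist at low companion concentrations, so check recovery even if two successive dilutions give the same corrected concentration. Avoid a single correction factor, since the bias depends on composition, and use HPLC for feeds that still fail recovery.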